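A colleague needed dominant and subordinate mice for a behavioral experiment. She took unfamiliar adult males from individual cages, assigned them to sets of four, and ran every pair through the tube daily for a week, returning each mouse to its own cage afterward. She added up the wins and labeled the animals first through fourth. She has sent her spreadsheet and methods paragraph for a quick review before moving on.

These labels are not yet supported, because even random wins can be sorted. Expecting an order within a week comes from work with cagemates. Strangers meeting only in the tube tend to keep reversing, probably because they lack territorial experience of each other.

She should supply that first. Use males from different litters, within two weeks of age and about two grams, housed singly for five to seven days beforehand and throughout. Have every pair meet once in each member's home cage for 30 to 60 minutes under dim red light. Time fleeing, avoidance, curling up and upright fending, then calculate A/(A+B) from the opponents' defensive durations. A larger share predicts lower rank, while attacks and weight are poor guides.

Next come at least seven days of two tube round robins, with the order reversed in the second. Rank stability and repeated wins should exceed coin-flip simulations, and ranks should hold for four round robins.

Other laboratories report mixed results, so she should check the reversals in her existing spreadsheet too.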